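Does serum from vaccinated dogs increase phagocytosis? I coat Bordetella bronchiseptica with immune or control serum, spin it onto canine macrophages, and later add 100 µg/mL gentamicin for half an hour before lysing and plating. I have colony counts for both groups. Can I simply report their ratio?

Your colonies come from engulfed bacteria plus any outside that outlasted the drug. Since true recovery may be only one in ten thousand, rare survivors can dominate your ratio. A half-hour kill can take around 1 mg/mL, although that figure is not established across isolates. Treat your entire inoculum without cells at 0.25, 0.5, 1 and 2 mg/mL for 30 minutes, wash, and plate all of it. Repeat the serum experiment at the lowest concentration that consistently leaves nothing growing. Skip spinning if your isolate is cytotoxic, because injured macrophages admit gentamicin.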